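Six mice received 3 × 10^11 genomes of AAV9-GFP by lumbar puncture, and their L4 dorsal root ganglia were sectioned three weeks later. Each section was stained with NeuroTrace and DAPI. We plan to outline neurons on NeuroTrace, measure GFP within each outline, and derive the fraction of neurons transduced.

The simple ratio can understate transduction and conceal damage, because at this dose some intensely green neurons lose their Nissl (NeuroTrace) staining.

Suppose there are T surviving neurons, a fraction p are positive, and a fraction m of those positives are unstained. Outlining finds N = T(1 − pm) neurons, including P = Tp(1 − m) positives. Therefore P/N = p(1 − m)/(1 − pm). If p were 0.60 and m were 0.25, you would observe about 0.53.

Both counts lack the same A = Tpm cells, so p = (P + A)/(N + A).

To obtain A, overlay your blinded outlines on unsaturated GFP images and count unoutlined positives with neuronal size, shape and a nucleus. Use one threshold from untransduced ganglia throughout, and report both ratios per mouse. This correction is reasoned rather than validated, and A may prove small.

Dead neurons never enter T. Record clusters of small, packed nuclei separately, since satellite cell nodules can replace neurons, and score neighboring hematoxylin and eosin sections blind. If lesions appear, report a percentage of surviving neurons.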